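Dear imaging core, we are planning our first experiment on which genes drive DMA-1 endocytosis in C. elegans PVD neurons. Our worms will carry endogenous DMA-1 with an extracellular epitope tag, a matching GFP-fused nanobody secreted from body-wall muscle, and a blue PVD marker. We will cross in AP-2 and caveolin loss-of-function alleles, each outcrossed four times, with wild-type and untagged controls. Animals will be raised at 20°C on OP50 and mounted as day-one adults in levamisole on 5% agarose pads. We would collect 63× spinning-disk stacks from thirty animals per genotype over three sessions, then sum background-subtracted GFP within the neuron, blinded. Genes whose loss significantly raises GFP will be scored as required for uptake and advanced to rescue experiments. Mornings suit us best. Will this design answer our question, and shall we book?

I first want to work out where the GFP in this neuron would come from. Some sits on surface DMA-1, and some has been carried inside. The surface pool reflects receptor number, whereas the internal pool reflects the uptake rate multiplied by how long GFP stays fluorescent after entry. Muscle keeps supplying fresh nanobody, so uptake continually loads the neuron.

As a rough illustration, suppose a receptor spends thirty minutes at the surface. If internalized GFP survives for two hours, there is four times as much signal inside as outside. Blocking uptake could then double surface receptor while cutting total GFP by more than half. If acidification instead quenches GFP within five minutes, the same block brightens the neuron. Neither lifetime is known here, so a required gene could raise the sum, lower it or leave it unchanged. A mutant that merely slows degradation could also score as a hit.

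Could the microscope separate the pools? PVD's fine dendrites are roughly 100 to 200 nanometres across, below spinning-disk resolution, so I would expect that to work mainly in the soma. Nanobody supply also matters, because coelomocytes clear secreted proteins by endocytosis. An AP-2 mutant might have more free nanobody and, unless binding is saturated, brighter labelling. Comparing internal with surface signal would largely cancel this effect. Levamisole worries me less, since mounting is brief relative to days of labelling, and the untagged controls should reveal baseline nonspecific uptake.

I am fairly confident that scoring increased total GFP risks missing or misclassifying the genes you want, so I would make two changes before booking the full series. First, add an acid-tolerant red protein such as mCherry to the GFP nanobody, and score red-only vesicular signal relative to green membrane signal, expecting impaired uptake to lower that ratio. Second, use one morning to confirm that the ratio falls with an independent endocytic block, such as temperature-sensitive dynamin.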